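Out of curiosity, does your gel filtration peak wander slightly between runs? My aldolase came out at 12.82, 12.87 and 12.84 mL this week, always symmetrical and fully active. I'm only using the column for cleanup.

That much wander is entirely normal for gel filtration. Your three runs span 0.05 mL, or about 0.4% of the elution volume, which small differences in injection, temperature or peak picking easily explain. With a symmetrical peak and fully active aldolase, you can keep collecting the same fractions.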